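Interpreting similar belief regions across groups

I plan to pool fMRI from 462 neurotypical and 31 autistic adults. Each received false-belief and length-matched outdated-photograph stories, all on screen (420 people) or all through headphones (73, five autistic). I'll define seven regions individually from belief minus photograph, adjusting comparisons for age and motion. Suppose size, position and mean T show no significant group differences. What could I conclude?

Mixing reading and listening is the first thing I would examine, since they engage different sensory cortex. However, each person's belief and photograph stories share a modality, so most of that activity subtracts out. The groups are also well balanced, with headphones used by 5 of 31 autistic adults (16%) and 68 of 462 neurotypical adults (15%). Even a modality effect of a full standard deviation would shift the group comparison by only about 0.01 standard deviations. Including modality as a covariate may improve precision, but pooling is unlikely to hide a difference.

Individually defined regions could also look alike if people without detectable activation drop out. That would matter if appreciably more autistic participants lacked a region. Nothing here suggests they do, and reporting the proportion with each region will settle it.

The main limit is precision. With 31 versus 462 people, the 95% interval on a group difference is roughly ±0.36 standard deviations, and you have about 80% power for a difference of 0.5, before correcting for multiple comparisons or losing anyone with missing regions.

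You could conclude that, after adjusting for age and motion, you found no evidence that these regions differ in size, position or mean T on this task, and that large average differences are unlikely in adults like those sampled. Report the intervals, or equivalence tests against prespecified bounds, because small to moderate differences remain possible. The result would not establish identical processing within the regions or identical everyday social reasoning.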